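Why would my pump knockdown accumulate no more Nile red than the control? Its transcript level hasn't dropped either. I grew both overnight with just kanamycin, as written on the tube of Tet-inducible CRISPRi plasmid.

Most likely the knockdown was never induced. Kanamycin only selects for the plasmid, while the Tet promoter needs anhydrotetracycline (aTc). Without it, unchanged transcript and Nile red levels are just what you'd expect.

Dilute both strains into fresh kanamycin medium and split each into cultures with and without aTc. A usual starting point is 100 ng/mL, unless your plasmid's protocol says otherwise. Protect the stock and cultures from light, which degrades aTc. Allow at least five or six doublings, diluting again if necessary to stay in log phase, because existing pump protein has to be diluted out by growth.

Check the transcript, then repeat Nile red at matched cell densities, comparing against an induced non-targeting control. If the transcript still hasn't fallen, try fresh aTc over a range of concentrations, verify the guide insert, and then try another guide. If it falls but Nile red doesn't change, other pumps may be compensating or yours may not carry that dye, so try ethidium or a known substrate.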